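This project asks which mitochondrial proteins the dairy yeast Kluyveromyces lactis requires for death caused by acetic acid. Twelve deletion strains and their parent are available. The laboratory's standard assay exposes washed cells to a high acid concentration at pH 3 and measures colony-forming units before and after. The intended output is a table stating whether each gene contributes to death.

No gene will be classed as dispensable from the standard challenge alone. Acetic acid kills yeast differently at different doses, and an excess may bypass a pathway that matters at a lower, equally lethal concentration.

We will first obtain a parental dose-response curve at constant pH, culture age, density, temperature and exposure time. The primary dose will be the lowest on the killing plateau, verified to lie above the counting limit. Every strain will be tested at this dose and at the standard one. If no measurable plateau appears, we will use several doses with countable survival.

The endpoint will be P = log10(S_deletion / S_parent), where S is final CFU divided by initial CFU. We will report P at each dose and P_low minus P_high, all with confidence intervals. The table will distinguish protection at both doses, dose-dependent protection and no detected protection. The last category may include modest effects.

Support for this design comes mainly from glucose-treated Saccharomyces. The between-dose contrast will check whether it carries over to this species.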